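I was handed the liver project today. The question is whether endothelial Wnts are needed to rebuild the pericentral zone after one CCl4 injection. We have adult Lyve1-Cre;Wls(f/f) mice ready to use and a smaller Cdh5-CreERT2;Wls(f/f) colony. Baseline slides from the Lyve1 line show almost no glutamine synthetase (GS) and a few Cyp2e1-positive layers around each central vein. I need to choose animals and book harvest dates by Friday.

I must put the injury before the deletion, which means using the Cdh5-CreERT2 colony. Those Cyp2e1-positive layers tempt me to expect a small lesion in the Lyve1 mice, but animals already lacking endothelial Wls can show no detectable damage. I would have no repair to watch. Giving tamoxifen two weeks ahead would create the same problem.

So I will give CCl4 on day 0 and follow it with three daily tamoxifen doses. Cre-only controls get identical treatment. I also need both genotypes without CCl4, since deletion alone disturbs zonation.

How will I know they started level? I want similar ALT/AST rises on day 2, backed by histology and perivenous F4/80 staining on days 3–5. Missing GS cannot tell me that cells died. If injury differs, I cannot blame later differences on repair alone.

I will book days 5, 7 and 15 for GS, Cyp2e1 and E-cadherin, counting perivenous E-cadherin as a defect only if it persists.

The evidence for protection is thin, and other zonation mutants do get injured, so any Lyve1 work starts with a pilot and an earlier bleed.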